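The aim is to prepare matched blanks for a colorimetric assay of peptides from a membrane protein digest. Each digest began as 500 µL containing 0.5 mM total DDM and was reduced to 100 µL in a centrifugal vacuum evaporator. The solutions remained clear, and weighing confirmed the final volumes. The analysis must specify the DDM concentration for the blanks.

Detergent concentration becomes hard to predict when a sample is concentrated through an ultrafiltration membrane, because passage depends on the device and starting concentration and cannot be inferred from micelle mass. These digests were evaporated, so there was no membrane and no filtrate. DDM is not volatile and stays in the tube.

We will therefore use the ordinary volume ratio: final concentration = initial concentration × initial volume / final volume. This gives 0.5 × 500 / 100 = 2.5 mM DDM, and the blanks will be made at that concentration.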